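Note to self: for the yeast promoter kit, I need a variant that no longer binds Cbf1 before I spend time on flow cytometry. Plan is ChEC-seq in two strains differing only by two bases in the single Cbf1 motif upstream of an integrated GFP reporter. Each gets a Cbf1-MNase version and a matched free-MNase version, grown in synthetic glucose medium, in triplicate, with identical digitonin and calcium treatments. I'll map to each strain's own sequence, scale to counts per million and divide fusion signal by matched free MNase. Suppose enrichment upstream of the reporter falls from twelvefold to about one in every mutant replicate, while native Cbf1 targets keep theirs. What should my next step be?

A fall from twelvefold to about one in every mutant replicate is what you would expect from destroying the only Cbf1 motif. Native targets keep their enrichment, so the fusion is present, binds DNA and cuts properly in that strain. The question is whether anything could erase the signal at just this promoter while binding continued.

MNase has its own preferences for exposed, AT-rich DNA. The two substitutions could alter cutting locally, and a nucleosome could move over the promoter. However, the matched free enzyme meets the same sequence and essentially the same chromatin, so your ratio largely accounts for both. Two bases are also unlikely to remove all the cleavage sites flanking a bound protein.

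Digitonin lets cell contents leak, and calcium can provoke signalling as well as activate the nuclease. Both treatments are identical between strains, though, and neither has an obvious way to single out this site. The tag might weaken Cbf1 slightly, but the same fusion gives strong enrichment at the intact motif.

The processing could also leave a mark. Mismatches can cost reads during alignment, which mapping to each strain's own sequence prevents. Counts per million ties every locus to the total, but one promoter hardly changes that total, and a global distortion would shift the native targets too. Very weak or brief binding might escape detection, yet another binding assay would have its own detection limit and would be unlikely to change your choice of part.

Go ahead with flow cytometry, comparing the intact and mutant reporters in independent cultures grown in the same synthetic glucose medium. Include a strain without GFP, so that a dim promoter can be distinguished from autofluorescence. Record the variant as having no detectable Cbf1 binding under these conditions. I am quite confident that it meets the needs of your kit, while the size and direction of any expression change remain for the cytometer to show.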